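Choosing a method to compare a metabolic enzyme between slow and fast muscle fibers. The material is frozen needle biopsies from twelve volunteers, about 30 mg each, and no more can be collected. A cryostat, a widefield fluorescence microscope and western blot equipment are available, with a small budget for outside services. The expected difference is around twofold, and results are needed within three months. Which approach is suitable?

Use immunofluorescence on cryosections. It consumes little tissue and compares fiber types side by side. Even a specific antibody may detect its target unequally between types, so a twofold difference needs confirming.

- Cut 8 to 10 micrometer transverse sections without letting the biopsies thaw. Reserve 10 mg of each.
- Co-stain the enzyme with two antibodies (different hosts and epitopes), plus slow myosin (BA-D5) and laminin, confirming fast fibers on an adjacent section. Optimize on spare muscle first, including each antibody alone to detect competition.
- Measure at least 50 fibers per type at fixed exposure. Subtract no-primary background separately by type, because slow fibers autofluoresce more, and analyze the twelve paired means. Check that both antibodies give similar slow/fast ratios.

If the enzyme has an established histochemical assay, as succinate dehydrogenase does, use that for activity. If the antibodies disagree or work only on blots, freeze-dry the reserved portion, dissect fibers, type them by dot blot and run pooled westerns or outsource mass spectrometry. Whole-biopsy westerns cannot separate the types.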